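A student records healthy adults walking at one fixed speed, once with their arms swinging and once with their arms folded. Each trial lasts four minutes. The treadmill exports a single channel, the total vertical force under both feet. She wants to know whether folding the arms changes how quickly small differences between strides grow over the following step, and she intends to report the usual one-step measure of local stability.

The conventional short-term divergence exponent, fitted from 0 to 0.5 stride, suits this question.

A fixed window causes trouble when it is shared by signals whose divergence curves rise for different lengths of time. In healthy treadmill walking, the rapid rise lasts roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral centre of pressure and longer for anteroposterior centre of pressure. One window then samples a different part of each curve, and fitting between 10% and 90% of each curve's height is a practical alternative.

Here, however, vertical force is the only signal. One step falls within its expected rise and covers most of it, so the student can proceed as usual.

1. Identify strides and take the same number from every trial, such as 150. Leave the force unfiltered.
2. Spline-resample each record to 200 points per stride, so that all trials share a time scale.
3. Set the delay at the first minimum of mutual information. Choose the embedding dimension by false nearest neighbours, expecting about five, and build state vectors from delayed copies of the force.
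4. Pair each vector with its nearest neighbour from another gait cycle.
5. Follow the pairs forward and calculate y(t), the mean natural logarithm of their separation after t strides.
6. Fit a least-squares line from t = 0 to t = 0.5. Its slope is the exponent per stride. As with any regression, view the line over the data.
7. Compare the two arm conditions within participants. Speed needs no adjustment because it is identical throughout.

A larger exponent with folded arms would mean that initially similar force patterns separate faster over one step. The report should give the stride count, embedding settings and window so that others can compare their values.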